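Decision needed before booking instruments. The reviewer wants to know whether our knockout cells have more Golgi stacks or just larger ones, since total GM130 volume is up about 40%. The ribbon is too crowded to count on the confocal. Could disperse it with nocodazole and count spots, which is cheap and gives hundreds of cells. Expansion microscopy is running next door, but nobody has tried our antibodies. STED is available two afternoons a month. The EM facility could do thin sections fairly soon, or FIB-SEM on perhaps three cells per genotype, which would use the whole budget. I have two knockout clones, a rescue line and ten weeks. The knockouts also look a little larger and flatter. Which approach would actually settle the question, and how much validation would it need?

I'd use thin-section EM with stereology, which measures stack size directly and lets you infer number. Nocodazole rebuilds stacks at ER exit sites, so its counts can't settle this, and three FIB-SEM cells won't overcome cell variability.

- First, measure cell volume by confocal. If it is also up 40%, the Golgi may simply be scaling.
- Image about 20 randomly sampled cells each from parental, both clones and rescue, across three preparations, keeping sectioning orientation consistent.
- Score cisternal length, cisternae per stack and Golgi volume fraction blind. More total stack volume with unchanged dimensions supports more stacks.

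For validation, both clones should agree and the rescue should revert. Meanwhile, give expansion a two-week antibody pilot, checking distortion and dimensions against EM. If the reviewer demands direct counts, add serial sections.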